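A hasty reader sees a few reporter-positive cells in an epithelial culture and concludes that delivery into the sheet worked. Yet those cells may be strays resting on top. Flattened images merge the layers, and it takes a side view to tell them apart.

Something similar happens when receptor movement is measured from flickering fluorescence. The focus reaches well beyond the cell membrane, so internal receptors are tallied as surface ones. Both methods sample more than the structure named in the conclusion.

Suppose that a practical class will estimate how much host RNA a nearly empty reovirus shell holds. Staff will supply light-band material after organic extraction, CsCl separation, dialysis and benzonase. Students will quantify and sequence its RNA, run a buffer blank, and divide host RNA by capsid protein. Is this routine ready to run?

The calculation assigns a whole fraction to one of its components, so anything unresolved from that component swells its share.

| Part | Epithelium | Receptors | Class exercise |
|---|---|---|---|
| Target | Sheet | Membrane | Shell interior |
| Neighbour | Overlying cells | Internal receptors | Co-banding cellular RNA |
| What merges them | Flat image | Deep focus | Shared density |

Students would overestimate RNA per shell and might take rRNA for captured ribosomes. Sequencing offers no side view, so the neighbour must be measured separately.

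The plan needs another control. Even without capsids, RNA from cells remains after extraction, banding and digestion, and a buffer blank cannot reveal it. Staff should process the same number of mock-treated cells identically and collect the matching gradient position, visible band or not. Students should record both yields, compare rRNA by RT-qPCR on equal volumes, and treat only transcripts enriched over the mock as candidate contents.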